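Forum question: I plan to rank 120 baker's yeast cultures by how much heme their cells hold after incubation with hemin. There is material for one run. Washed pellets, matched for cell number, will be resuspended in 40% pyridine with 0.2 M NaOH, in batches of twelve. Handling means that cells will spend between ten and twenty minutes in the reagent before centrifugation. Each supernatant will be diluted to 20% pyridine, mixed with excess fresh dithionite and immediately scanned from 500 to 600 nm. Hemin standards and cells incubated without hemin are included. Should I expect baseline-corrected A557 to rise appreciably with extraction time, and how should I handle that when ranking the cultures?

Extraction time would distort the ranking if heme were still being released between ten and twenty minutes. Yeast has a tough wall, but the wall need not dissolve for a molecule of about 620 daltons to escape. Sodium hydroxide at this concentration permeabilizes yeast within minutes and denatures proteins, while 40% pyridine disrupts membranes and dissolves and coordinates heme. Even with diffusion a hundred times slower than in water, crossing a cell takes only seconds. Release of noncovalently bound heme should therefore be essentially complete by ten minutes, although this is an estimate from the chemistry rather than a measured time course.

Longer exposure could instead destroy heme, but the oxidized pyridine complex is reasonably stable over an extra ten minutes. The reduced hemochrome is more vulnerable because it reoxidizes in air. Each sample receives fresh excess dithionite and is scanned immediately, so that interval is the same regardless of its position in the batch.

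The cultures may also differ in wall properties, heme load and residual turbidity. Modest wall differences are unlikely to matter in so harsh a reagent, and 20% pyridine is about 2.5 M, an enormous excess over any plausible heme concentration. Centrifugation and baseline correction deal with scattering. Cell numbers are matched, washing removes dissolved hemin, the standards establish the linear range, and the cells without hemin show the endogenous contribution. Hemin that remains bound to the wall will be counted, which is consistent with ranking total heme held by the cells.

An appreciable rise in corrected A557 over this window is unlikely, and any small drift should only exchange cultures that are already nearly tied. The run can go ahead as planned, with cultures ranked by baseline-corrected A557 and no adjustment for extraction time.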